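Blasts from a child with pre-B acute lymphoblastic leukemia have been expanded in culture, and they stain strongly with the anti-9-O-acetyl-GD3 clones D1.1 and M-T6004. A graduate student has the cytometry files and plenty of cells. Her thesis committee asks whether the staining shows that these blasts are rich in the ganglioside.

Blot the cells' proteins with both clones, and analyze their lipids separately before answering.

Question 1. What should she expect on the blot?

She should expect numerous bands, including ones near 100 and 75 kDa, although this pattern is known mainly from a single line. Both clones recognize glycans, and 9-O-acetyl sialic acid on proteins can endure SDS-PAGE and transfer. The larger of those two bands is attributed to sialylated nucleolin.

Question 2. How can she check that assignment?

She should capture lysate proteins on Cancer antennarius lectin in 50 mM calcium chloride, elute with 200 mM citrate and digest with sialidase. The 100 kDa band should vanish as nucleolin moves to about 75 kDa, where an antibody-reactive doublet may persist. To establish identity, she should blot immunoprecipitated nucleolin with each clone, especially D1.1, for which the evidence is indirect.

Question 3. What can she tell the committee?

Staining may overstate the ganglioside by an unknown amount. A claim about the lipid needs thin-layer immuno-overlay or mass spectrometry of an extract never exposed to alkali.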